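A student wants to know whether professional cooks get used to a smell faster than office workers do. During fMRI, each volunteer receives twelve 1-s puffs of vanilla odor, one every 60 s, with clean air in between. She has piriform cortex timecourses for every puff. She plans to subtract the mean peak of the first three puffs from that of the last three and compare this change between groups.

**1. When can an early-to-late BOLD decline misrepresent adaptation?**

It can mislead when stimuli come so close together that each response lands on the undershoots of earlier ones. Those negative tails accumulate and depress the late signal far more than the first peak. Groups that adapt equally can then show unequal declines, and the dip after the block must be measured and accounted for.

**2. Could that be happening with the vanilla puffs?**

No, because the puffs are a full minute apart. The BOLD response to a brief event, undershoot included, is essentially over in about half that time. Every puff therefore starts from a recovered signal, and even a deep undershoot would have ended before the next peak.

**3. How should the student proceed?**

She should follow her plan. She expresses each peak as percent change from the 4 s before that puff, calculates late minus early for every volunteer, and reports the group difference with a confidence interval. With similar initial peaks, a larger drop in cooks supports greater adaptation. No undershoot adjustment is needed.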